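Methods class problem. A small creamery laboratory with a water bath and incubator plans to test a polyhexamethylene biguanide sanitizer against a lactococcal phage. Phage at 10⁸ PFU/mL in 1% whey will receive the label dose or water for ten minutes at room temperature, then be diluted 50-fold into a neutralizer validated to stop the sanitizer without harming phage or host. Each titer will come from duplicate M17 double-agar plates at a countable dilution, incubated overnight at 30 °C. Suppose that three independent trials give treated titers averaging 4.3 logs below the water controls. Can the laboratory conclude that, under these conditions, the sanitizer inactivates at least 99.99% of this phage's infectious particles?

A 99.99% reduction is four logs, so your 4.3-log result clears the threshold by a factor of two. The question is whether anything besides inactivation could lower the treated counts that much relative to water.

Continued sanitizer action after ten minutes, or inhibition of the host lawn, is covered by your validated neutralizer. Whey, temperature and handling are the same in both arms. Detection is also adequate: about 5,000 PFU/mL remain, or 100 PFU/mL after neutralization, and you specify countable plates. Scatter among the three trials could matter with such a narrow margin, but even perfect agreement would leave another problem.

A plaque counts one infectious unit, which may be a single phage or a clump containing many. Polyhexamethylene biguanide is a polycation, while phage particles and the major whey proteins are generally negatively charged near neutral pH. It can therefore bridge them into aggregates in the treated tube, with no equivalent effect in the water control. Dilution and neutralization might disperse those aggregates, but showing that a neutralizer stops the sanitizer and spares the phage does not show that it releases particles already bound together.

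Very little clumping would be needed. If each surviving plaque came from an average of three infectious particles, the true inactivation would be about 3.8 logs, below your threshold. That figure is only illustrative, since these plates cannot reveal clump size, and repeating the assay would reproduce the same bias. Extensive inactivation remains the likeliest explanation for most of the drop, but your claim depends on the last 0.3 log.

You can report a mean 4.3-log reduction in plaque-forming titer under these conditions. The risk that aggregation accounts for the margin is too substantial to conclude that at least 99.99% of the infectious particles were inactivated.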